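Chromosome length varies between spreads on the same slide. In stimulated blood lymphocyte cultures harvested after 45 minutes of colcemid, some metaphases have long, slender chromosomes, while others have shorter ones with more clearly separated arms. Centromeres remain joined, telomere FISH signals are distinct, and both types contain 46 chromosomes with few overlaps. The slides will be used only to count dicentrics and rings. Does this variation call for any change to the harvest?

No, keep the harvest as it is. Cells enter mitosis throughout the 45 minutes of colcemid, so recent arrivals have long, slender chromosomes, while those held longer have condensed further and their arms have parted. Joined centromeres, complete counts and few overlaps are what you need for dicentrics and rings.

Score both types, using the same acceptance criteria throughout. Require 46 centromeres, counting a dicentric as two, and skip cells that are too tangled or contracted to read, deciding that before you look for aberrations. In long chromosomes, watch for twisted chromatids that mimic a second centromere. In short ones, your telomere FISH will help distinguish a small ring, which normally has no signals, from a terminal fragment. If you often get ambiguous calls, adding a pan-centromeric probe will help more than adjusting the colcemid.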